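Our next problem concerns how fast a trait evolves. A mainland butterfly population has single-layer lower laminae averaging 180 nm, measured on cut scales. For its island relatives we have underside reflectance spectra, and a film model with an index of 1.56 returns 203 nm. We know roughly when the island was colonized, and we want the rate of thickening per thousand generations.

Before dividing by time, put both populations on the same footing. Lamina spectra commonly run 40–80 nm redward of calculations from sections, which inflates fitted thickness by 20–25 nm. Neither tilt nor metal coating explains it. Subtract that amount and the island value becomes 178–183 nm. There may be no thickening at all.

Because laboratories have had mixed results, determine your own offset. Measure scales of several thicknesses both ways, fit the difference, and validate it on independent specimens. Only then calculate a rate, carrying the calibration uncertainty through.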